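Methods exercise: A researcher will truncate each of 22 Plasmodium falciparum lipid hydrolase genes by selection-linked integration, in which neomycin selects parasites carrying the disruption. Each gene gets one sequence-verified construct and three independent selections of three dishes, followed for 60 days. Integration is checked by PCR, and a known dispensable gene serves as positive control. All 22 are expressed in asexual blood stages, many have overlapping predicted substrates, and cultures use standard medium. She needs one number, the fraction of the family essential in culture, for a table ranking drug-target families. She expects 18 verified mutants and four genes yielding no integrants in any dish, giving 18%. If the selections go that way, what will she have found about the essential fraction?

I start with the 18 verified mutants. Provided the truncations remove the catalytic region and PCR shows loss of the intact locus, those genes are individually dispensable. Overlapping substrates could conceal essential shared activities, and medium lipids could cover other needs, but neither changes a count of single genes essential in culture.

The numerator rests entirely on four absences. Nine dishes per gene make bad luck unlikely, and 60 days allows up to 30 cycles. Even at threefold growth per cycle, one integrant reaches a hundred million parasites in about 17 cycles, so time should exclude mainly the severely impaired mutants.

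But would a healthy integrant survive selection? In this method, the resistance gene has no promoter of its own and is expressed from the target's. Being expressed in blood stages doesn't tell me whether a gene supplies enough resistance protein, since levels can differ a hundredfold or more, and expression may be brief while drug exposure is continuous. A weakly expressed, dispensable gene could therefore yield nothing. So could a short homology region that rarely recombines. All nine dishes share the same promoter and construct, so they would fail together. Sequencing cannot detect either problem, and the positive control tests only its own locus.

How much failure would matter? If, for illustration, 10% of constructs failed technically, I would expect about two blanks among 22, and four or more about one time in six, even with no essential genes. That could be her whole signal.

She will therefore have found four candidates, with an essential fraction anywhere from zero to about 18%. I would enter that range in the table, and rank the family on a single number only after conditional knockouts of those four, made with an independently expressed marker, show which are needed for growth.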